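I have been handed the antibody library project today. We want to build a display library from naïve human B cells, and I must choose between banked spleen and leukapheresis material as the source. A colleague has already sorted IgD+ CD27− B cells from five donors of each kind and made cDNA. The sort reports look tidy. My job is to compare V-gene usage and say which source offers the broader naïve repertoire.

Before counting V genes, I need to know whose receptors these are. CD27-negative memory cells could sit inside that gate, perhaps more often in spleen, and their expanded clones would distort diversity. Tidy reports only show that the same markers gave the same answer twice.

How worried should I be? Gating CITE-seq data by computer can leave close to one-third memory cells, depending on disease. Physical fluorescence sorts appear considerably cleaner, without any settled explanation. Results elsewhere are inconsistent, so I will measure this in our material.

I will sequence full heavy-chain variable regions with enough constant region to call isotype, then plot mutations per sequence for each donor. Heavily mutated IgM counts as memory-like, as does anything switched. An odd substitution does not. If that share differs by source, I will recalculate diversity using only essentially unmutated IgM/IgD, at equal depth.

Only demonstrated contamination would justify re-sorting with CD20, CD21 and CD24. Those gates remain a computational proposal, discard cells the library needs, and would not assure equal purity between sources.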